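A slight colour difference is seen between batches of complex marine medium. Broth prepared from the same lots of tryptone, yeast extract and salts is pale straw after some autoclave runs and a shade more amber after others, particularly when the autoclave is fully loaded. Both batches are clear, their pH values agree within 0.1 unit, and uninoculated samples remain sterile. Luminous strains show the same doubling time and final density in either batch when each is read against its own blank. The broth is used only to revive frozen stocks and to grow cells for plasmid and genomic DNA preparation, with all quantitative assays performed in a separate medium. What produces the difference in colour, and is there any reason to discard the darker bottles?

The colour comes from Maillard browning, in which traces of sugar, mainly from the yeast extract, react with amino acids and peptides during heating. A full autoclave heats and cools more slowly, so the broth stays hot longer and darkens slightly more.

There is no reason to discard the darker bottles. Sterility, pH and growth are unaffected, and mild browning will not matter for reviving stocks or preparing DNA. Keep blanking against the matching batch. If you would like a more uniform colour, unload promptly once it is safe, but do not shorten the cycle for full loads.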